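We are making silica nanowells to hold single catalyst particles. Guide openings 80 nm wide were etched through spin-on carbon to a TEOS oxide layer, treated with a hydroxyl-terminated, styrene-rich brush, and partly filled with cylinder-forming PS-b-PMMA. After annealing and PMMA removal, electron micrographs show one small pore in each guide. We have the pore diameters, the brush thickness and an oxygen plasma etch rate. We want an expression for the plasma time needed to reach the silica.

The time depends on how much polymer lies beneath each pore, so start with how that polymer gets there.

During annealing, each surface collects the block it prefers. A styrene-rich brush can make carbon prefer PS while leaving oxide preferring PMMA. PMMA blocks then coat the floor. Each is bonded to a PS block, so a PS layer must form above them. With PS also lining the walls, the central cylinder ends on this PS. Removing the cylinder leaves a pore that looks open but stands on a plug.

The residue is therefore

r = brush + floor PMMA layer + PS plug.

This sum can reach tens of nanometers, so counting only the brush can be wrong roughly tenfold.

To learn whether the extra terms apply, use lamellar PS-b-PMMA of period L0. With PS at the free surface, a PS-wetting substrate favors thicknesses of nL0, and a PMMA-wetting one favors (n + 1/2)L0, for integer n. A film of 1.25 L0 thus has a surplus that forms islands in the first case, and a deficit that forms holes in the second. The procedure follows.

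1. Coat blanket carbon and oxide coupons, with and without brush, at 1.25 L0. Anneal and inspect optically. Use bare oxide as the PMMA-wetting reference, because hot anneals make the free surface nearly neutral.
2. Expect a thick plug if brushed carbon shows islands and brushed oxide shows holes. Neutral or PS-wetting floors should leave little residue, though that rests on simulation.
3. Measure r by cross-sectional TEM after PMMA removal, repeating whenever geometry, fill or grafting changes.
4. Apply directional oxygen plasma for t = (r/v)(1 + f), where v is the in-hole etch rate and f is the fractional overetch. Check that enough mask will survive.
5. Run the fluorocarbon etch, strip the mask, and verify well opening and diameter in the silica.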